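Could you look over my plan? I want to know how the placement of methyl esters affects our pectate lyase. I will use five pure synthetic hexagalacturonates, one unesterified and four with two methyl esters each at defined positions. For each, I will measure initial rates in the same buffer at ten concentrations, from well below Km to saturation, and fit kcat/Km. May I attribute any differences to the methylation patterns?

Yes, your design supports that reading. I would hesitate if you were comparing a few commercial pectins at one concentration. Those products vary in molecular weight, galacturonic acid content and acetylation as well as methylation, and a lyase's rate can follow size more closely than ester content. A single concentration can mislead too, since a large gap in Km may give a strong preference in dilute solution and almost none near saturation.

Your substrates all have the same six-residue backbone, so length and sugar composition cannot explain a difference. You are also measuring complete curves, which will show how the comparison depends on concentration.

Use one enzyme preparation throughout, hold calcium and temperature constant, and replicate each series. Look over the curves and residuals as you would for any kinetic fit, then tabulate kcat, Km and kcat/Km with confidence intervals. Compare each diester with the unesterified compound for the effect of adding those esters, and compare the diesters with one another for the effect of position. Go ahead and assign differences beyond experimental error to the methylation patterns.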